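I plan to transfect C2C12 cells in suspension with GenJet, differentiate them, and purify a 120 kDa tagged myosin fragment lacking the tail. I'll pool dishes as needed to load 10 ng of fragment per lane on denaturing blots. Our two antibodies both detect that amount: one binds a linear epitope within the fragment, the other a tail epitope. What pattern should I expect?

Most people would worry about contaminating endogenous myosin, but its heavy chain runs near 220 kDa, well clear of your fragment.

Less obviously, you are detaching cells shortly before they must fuse, and freshly stressed cells often work poorly. This method gives few myotubes and little expression, possibly for that reason. When yield or differentiation is the question, one transfects attached myoblasts at about 95% confluence and differentiates them 3.5 hours later.

To mislead you, though, the handling would have to change what reaches the lane. You're loading a fixed mass of denatured protein, whose sequence determines which epitopes it carries. Poor fusion may cost dishes, but it can't alter that. Expect a 120 kDa band with the first antibody and none at that position with the second, and proceed as planned.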